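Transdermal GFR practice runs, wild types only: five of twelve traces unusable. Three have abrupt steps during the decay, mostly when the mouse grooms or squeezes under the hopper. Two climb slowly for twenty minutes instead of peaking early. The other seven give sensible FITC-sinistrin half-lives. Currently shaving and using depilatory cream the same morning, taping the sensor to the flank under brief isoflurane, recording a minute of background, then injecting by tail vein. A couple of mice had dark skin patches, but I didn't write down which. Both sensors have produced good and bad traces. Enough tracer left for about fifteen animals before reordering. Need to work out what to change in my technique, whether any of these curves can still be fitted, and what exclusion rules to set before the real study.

The steps are probably sensor movement, and the slow rises are probably extravascular injections. I'll depilate the day before, avoid and record pigmented skin, secure the sensor with an adhesive patch and snug tape around the body, and remove the hopper. I'll record three to five minutes of background, warm the tail, and practice with saline before spending tracer on six more mice. Retro-orbital injection is my fallback, if approved.

The slow risers can't be fitted, because continuing absorption distorts clearance. Stepped traces may be salvageable if a brief artifact returns to the same curve, but I'll discard lasting shifts.

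My provisional exclusions, applied blind to group, will be a failed injection, a peak later than ten minutes, a persistent step above 10%, or under sixty minutes of usable decay.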